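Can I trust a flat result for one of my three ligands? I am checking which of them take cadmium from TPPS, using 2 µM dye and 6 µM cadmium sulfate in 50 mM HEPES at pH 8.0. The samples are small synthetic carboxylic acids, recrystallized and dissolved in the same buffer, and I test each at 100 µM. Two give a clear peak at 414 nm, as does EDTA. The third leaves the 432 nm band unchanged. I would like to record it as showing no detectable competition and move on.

Yes, that is the right reading, provided the ordinary controls hold.

A missing 414 nm peak is misleading when the sample contains protein. Proteins can bind the released TPPS and shift its absorbance toward that of the cadmium complex, which lies only 18 nm away. Cadmium may then leave the dye with little visible change, and 0.1% SDS is needed to suppress the dye–protein interaction. Your samples are recrystallized small molecules in buffer. There is no protein to capture the dye, so carry on without detergent.

1. Make up the buffer, dye and cadmium as before, and wait until the 432 nm band is steady.
2. Check that the ligand stocks are still at pH 8.0, since you dissolved acids in them.
3. Add each ligand to its own portion of reagent. Prepare a blank with the same volume of buffer, and a positive control with EDTA in excess over the cadmium.
4. Give every mixture the same incubation time, and scan from 400 to 450 nm. Scan again later in case exchange is slow.
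5. Score a ligand as positive if absorbance rises at 414 nm and falls at 432 nm relative to the blank. If neither changes while EDTA works, record no detectable competition under these conditions.

Keep that wording, because the test is qualitative and does not show that a compound has no affinity for cadmium at all. A weak ligand may simply lose to the porphyrin. The reagent also contains more cadmium than dye, so a scarce ligand could fill up on spare metal without releasing any TPPS, although your 100 µM is well above the total cadmium.

If an important decision rests on any of the three results, confirm it by a dye-free technique such as isothermal titration calorimetry. Otherwise, report the concentration, pH and incubation time, and move on.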